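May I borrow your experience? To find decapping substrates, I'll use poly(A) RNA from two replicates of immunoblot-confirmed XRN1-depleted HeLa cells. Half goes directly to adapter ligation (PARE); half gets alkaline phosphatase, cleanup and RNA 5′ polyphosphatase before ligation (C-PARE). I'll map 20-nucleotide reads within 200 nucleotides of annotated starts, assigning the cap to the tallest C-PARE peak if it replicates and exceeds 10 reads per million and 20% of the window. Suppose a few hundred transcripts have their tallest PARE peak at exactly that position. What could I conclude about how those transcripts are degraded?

The adapter ligates only to 5′ monophosphates, so PARE captures decapped or cleaved RNA. For C-PARE to find caps, phosphatase must first erase those ends, and a second enzyme must then open the cap to leave a fresh monophosphate. But RNA 5′ polyphosphatase acts on free triphosphates and diphosphates, and leaves caps intact. Your capped messages would stay unligatable.

So what would the tallest C-PARE peak be? Probably a monophosphate end that escaped the phosphatase, or other background. The most abundant PARE ends would tend to leave the most survivors, and both libraries share ligation biases, so exact matches could replicate and pass your thresholds. Some may be real decapping sites, but internal cleavage would give the same agreement.

That means you couldn't conclude that these transcripts are decapped, only that they have monophosphate ends near annotated starts. I'd remake C-PARE with Cap-Clip or RppH under decapping conditions, alongside a no-enzyme control. PARE peaks matching enzyme-dependent cap peaks would then support decapping followed by XRN1 degradation, especially if they rise upon XRN1 depletion.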